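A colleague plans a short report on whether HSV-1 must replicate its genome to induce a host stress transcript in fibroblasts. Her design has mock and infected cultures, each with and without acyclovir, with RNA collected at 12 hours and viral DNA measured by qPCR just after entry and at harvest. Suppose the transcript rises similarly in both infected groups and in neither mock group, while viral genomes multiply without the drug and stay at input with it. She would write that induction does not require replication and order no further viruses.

Her conclusion would be sound, and the design is sufficient for it.

Polymerase inhibitors cause trouble when a host response disappears. They reduce viral RNA along with DNA synthesis, so a missing response could reflect either change. Host tRNA induction in fibroblasts is the cautionary case: polymerase blocks eliminate it, although a nonreplicating ICP4 mutant still produces it. A loss of that kind calls for a different sort of mutant and a comparison of total viral RNA.

Here the transcript rises while genome numbers remain at input. However much acyclovir reduces viral expression, what remains of the infection is enough to induce it. There is no lost response to explain.

She can finish the analysis in the ordinary way.

1. Express viral genome counts per cell or per amount of host DNA, and compare harvest with input for both infected groups. This documents that the virus replicates in these cultures and that the drug stops it.
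2. Normalize the stress transcript to a reference that remains stable during infection.
3. Calculate induction against the matching mock, using drug-treated mock for the drug-treated infection. The flat mock values show that acyclovir alone is not responsible for the rise.
4. Plot the biological replicates with their uncertainty, and place the genome counts beside the transcript data so that readers can see the block and the response together.
5. Limit the statement to the cells, dose and time used. Showing that replication is unnecessary does not exclude some contribution from it during normal infection.

Neither an ICP4 mutant nor viral RNA sequencing is needed to support this claim. With the supposed results, she should go ahead and report that the transcript is induced without viral genome replication.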